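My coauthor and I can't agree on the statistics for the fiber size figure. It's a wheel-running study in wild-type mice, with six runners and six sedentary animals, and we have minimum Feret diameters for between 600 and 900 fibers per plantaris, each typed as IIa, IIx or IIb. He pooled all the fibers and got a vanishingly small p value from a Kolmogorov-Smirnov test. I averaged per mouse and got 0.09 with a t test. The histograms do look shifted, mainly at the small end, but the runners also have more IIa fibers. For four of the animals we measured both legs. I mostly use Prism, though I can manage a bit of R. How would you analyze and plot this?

You're right to use the mouse as the unit. Pooling treats thousands of related fibers as independent, so that tiny p value is invalid. The shift may also reflect composition, since IIa fibers are usually the smallest.

1. Average the two legs where you have both, leaving six mice per group.

2. Calculate each mouse's overall mean diameter, mean diameter within each type, and fiber type percentages.

3. In Prism, run a two-way repeated-measures ANOVA on diameter, with running between mice and fiber type within mice. Use the Geisser-Greenhouse correction and Šídák comparisons for each type.

4. Compare percentage IIa with Welch's t test, and report your overall size difference with its 95% confidence interval and p = 0.09, which is inconclusive.

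5. Plot diameter by type and composition with one dot per mouse. Add histograms calculated as percentages per mouse in 5 µm bins, showing group mean and SD.

If sizes within types are similar, the extra IIa fibers probably explain the shift. Check by recalculating every mouse's mean using the average sedentary type proportions and seeing whether the gap shrinks.

A mixed model in R, diameter ~ group * type + (1 + type | mouse), would let your coauthor use every fiber legitimately, but should give much the same answer.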